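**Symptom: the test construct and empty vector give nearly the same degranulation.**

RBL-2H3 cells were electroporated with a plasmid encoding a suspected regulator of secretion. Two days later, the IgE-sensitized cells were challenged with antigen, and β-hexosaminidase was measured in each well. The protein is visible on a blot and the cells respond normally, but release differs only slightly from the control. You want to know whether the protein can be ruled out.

**Likely cause.** Every cell in the well secretes, including those that received no plasmid. If half are transfected, you see roughly half the effect, however convincing the blot looks.

**Remedy.** Apply 0.6 mg/ml G418 from 24 to 48 hours after electroporation. Although stable lines take a week or more, this single day can bring a half-positive population to nearly 90% positive.

1. Check that all plasmids, including the empty vector, have a mammalian neomycin-resistance cassette. With synthetic siRNA, co-electroporate an empty resistance plasmid.
2. Pulse about 6 million cells in 600 µl DMEM with 25–50 µg plasmid, starting at 250 V and 950 µF. Prepare at least double your usual cell number.
3. Allow 24 hours of recovery in complete medium without drug.
4. Give every group the same 24 hours of G418, so that drug exposure cannot explain a difference.
5. Wash off dead cells, replate equal viable numbers and sensitize with IgE. Sensitize during selection only after piloting that overlap.
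6. Stimulate, and calculate release as supernatant activity/(supernatant + lysate activity). Include unstimulated wells for each construct.

**Confirm the fix.** Using an EGFP plasmid with the cassette, measure the positive fraction of live cells by flow cytometry at 48 hours, without G418 (p) and with it (q). Relative yield should be about p/q if positive cells are unharmed, but count the survivors. A blot should show more transgene product per microgram of lysate. Selected controls should still respond to antigen, with spontaneous release typically below 3%.

**If the symptom persists.** When enrichment is poor, titrate G418 in electroporated cells over the same window. Low starting efficiency will probably limit purity. The evidence covers one laboratory, cell line and dose, so test other lines or delivery methods first. Trust a negative result only when a known enhancer, such as Munc13-4, increases release alongside it.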